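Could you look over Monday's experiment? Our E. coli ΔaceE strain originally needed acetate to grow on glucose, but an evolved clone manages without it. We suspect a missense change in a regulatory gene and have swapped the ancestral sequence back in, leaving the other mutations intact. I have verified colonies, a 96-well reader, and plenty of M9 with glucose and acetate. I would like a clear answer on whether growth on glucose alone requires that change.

Most people would preculture on glucose plus acetate, but that can select cells that have regained efficient glucose use. These suppressors pass through washing and can make a required change seem optional.

Grow both strains on xylose plus acetate instead, so carbon still enters upstream of the block. Xylose could also reward the bypass, so try other substitutes alongside it, choosing the one with the least escape that preserves the parent's phenotype. Wash about eight independent cultures of each, transfer to glucose with supplemented controls, and read individual curves for at least five days. Sequence growing revertants before trusting them.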